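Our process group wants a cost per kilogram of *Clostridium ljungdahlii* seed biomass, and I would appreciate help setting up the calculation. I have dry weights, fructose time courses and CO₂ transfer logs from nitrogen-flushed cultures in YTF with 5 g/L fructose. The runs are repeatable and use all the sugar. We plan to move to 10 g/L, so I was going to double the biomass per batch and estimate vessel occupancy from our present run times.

That extrapolation would build an iron shortage into your costs. Even at 5 g/L fructose, unsupplemented YTF gives only about three-fifths of the attainable biomass and occupies the vessel roughly twice as long. Iron-depleted cells still consume sugar, so doubling it would probably buy few extra cells. Establish the iron requirement first.

1. Overlay your CO₂ rates and fructose curves. A carbon-limited culture accelerates exponentially and then stops sharply. If yours holds level or sags with sugar available, suspect a nutrient before acidification.
2. Include a control with no sugar, either added or carried over, to identify early activity fuelled by yeast extract and tryptone.
3. Double those two ingredients individually and jointly. If the plateau starts later, they probably supply what is missing.
4. Screen nutrients one at a time from a shared preculture, starting with 20 µM iron(II). Use more than one iron salt at that concentration to separate metal from counter-ion effects. Turn to pH and product inhibition if the screen fails.
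5. Run 0, 5, 10 and 20 µM added iron, and fit C = a + b × dose, where C is cumulative CO₂ in mmol/L when the plateau begins. Runs that never plateau provide only lower bounds. Background iron is approximately a/b, and the supplement is (T − a)/b, where T is expected total CO₂. With two CO₂ per fructose, T is about 111 mmol/L at 10 g/L. Anticipate a total demand near 5 µmol iron per gram of fructose, or 50 µM including background.
6. Test that supplement at 10 g/L. Once the rate rises all the way to sugar exhaustion, use the new dry weight and duration for costing.

The demand figure comes from limited flask work, and your higher sugar level is an extrapolation, so confirm it with your own lots and vessel. Sealed vessels may refix more CO₂, and gas-fed stages fall outside this calculation. Remeasure products too, since iron favours ethanol relative to acetate.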